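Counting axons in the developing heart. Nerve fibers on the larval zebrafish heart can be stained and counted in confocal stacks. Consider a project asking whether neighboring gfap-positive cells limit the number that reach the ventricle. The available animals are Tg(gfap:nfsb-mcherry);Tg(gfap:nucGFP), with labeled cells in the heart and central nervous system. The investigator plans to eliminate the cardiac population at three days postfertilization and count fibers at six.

Immersion in metronidazole is convenient, but it offers the drug to every cell expressing nitroreductase. Altered innervation could then follow from central damage. In this line, caudal vein injection kills the cardiac cells and increases cardiac axon counts, without measurable loss of retinal signal. Because the case for retinal sparing consists of limited fluorescence measurements in larvae that may have been selected beforehand, screening is part of the procedure.

Inject on day 3, beginning with 10 mM metronidazole protected from light, and inject controls with DMSO. Before fixation, quantify mCherry in each heart and retina. Retain only treated animals whose cardiac intensity has fallen while their retinal intensity matches that of controls.

The screen leaves the state of the brain and spinal cord unknown, so the conclusion needs a second kind of ablation. On day 5, destroy the same cardiac cells by laser in untreated siblings, directing the beam at gfap-negative cardiac sites in controls. Count axons in all groups on day 6, and report an increase common to both methods as the effect of losing the cardiac cells.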